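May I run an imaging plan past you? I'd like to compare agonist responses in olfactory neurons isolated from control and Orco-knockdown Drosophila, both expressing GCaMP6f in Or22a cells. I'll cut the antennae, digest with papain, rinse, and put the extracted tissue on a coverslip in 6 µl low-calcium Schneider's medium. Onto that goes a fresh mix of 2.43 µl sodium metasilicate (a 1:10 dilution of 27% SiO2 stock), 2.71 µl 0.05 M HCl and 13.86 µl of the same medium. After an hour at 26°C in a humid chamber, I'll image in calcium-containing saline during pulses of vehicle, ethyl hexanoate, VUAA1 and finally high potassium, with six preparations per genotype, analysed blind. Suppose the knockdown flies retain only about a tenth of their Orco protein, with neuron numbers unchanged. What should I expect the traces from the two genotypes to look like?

My first expectation is that the knockdown will blunt both agonist responses. Ethyl hexanoate acts through Or22a, which needs Orco for trafficking and channel formation, while VUAA1 acts on Orco itself. High potassium bypasses the receptor and opens voltage-gated calcium channels.

What could undo that? The embedding gives me pause, because silicate is alkaline, and injured neurons could give flat traces in both genotypes. Your final mix is 25 µl, so the stock ends up diluted about a hundredfold, to roughly 0.3% silica. The HCl neutralises only part of the alkali, but the medium, which makes up four-fifths of the drop, adds buffering, and you then image in saline with calcium restored. Such a dilute gel should also let both small agonists through readily. Any stress is shared by the genotypes, and general injury would weaken the potassium response too, so it wouldn't mimic a selective loss of receptor function.

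I think the straightforward prediction holds. Controls should show little or nothing with vehicle, then clear fluorescence rises to ethyl hexanoate and VUAA1, developing over seconds and decaying more slowly after washout. Knockdown neurons should give much smaller responses to both, with some cells showing none. The peaks needn't be exactly a tenth of control, since neither calcium entry nor GCaMP6f reports receptor number linearly. Both genotypes should finish with a large, broadly similar potassium response.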